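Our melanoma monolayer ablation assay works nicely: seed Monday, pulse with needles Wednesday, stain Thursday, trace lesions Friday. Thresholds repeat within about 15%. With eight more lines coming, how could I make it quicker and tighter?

Automate the tracing first, since that should save the most time and remove operator variation. Tile-scan calcein-stained wells, segment the lesions with one Fiji or Python script, and convert area to threshold using a lookup curve from your field model. Validate it against 20 to 30 images you've already traced.

Try staining on Wednesday, 2 to 4 hours after pulsing. It saves a day, and overnight detachment and repopulation can shrink lesions and inflate thresholds. This doesn't hold everywhere, so compare 2, 4 and 24 hours for each line, including your current one, and keep the overnight wait if lesions are still growing.

Next, make a lid-mounted jig that fixes needle spacing, centring and depth. Use a constant medium volume, and add concentrated stain directly to the wells to avoid washing. With pulses of about 100 µs or longer, check for field-distorting cathode bubbles. If present, widen the cathode, remodel and measure at the anode.

For each new line, run one pilot plate with three seeding densities and three voltages. Aim for 80 to 90% confluence on Wednesday and borders well clear of both needles and wall. Check segmentation on each, especially heavily pigmented or loosely attached lines.

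Then run four new lines plus your current one as a reference in each batch, with four to six pulsed wells and two shams per line. Get three independent runs each, reshuffling which lines share a day. Adding a second batch seeded Tuesday, pulsed Thursday and imaged by Friday would finish the panel in about three weeks after the pilots.

Your 15% is already respectable, so I wouldn't chase much below 10%. Bank and mycoplasma-test all eight before starting.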